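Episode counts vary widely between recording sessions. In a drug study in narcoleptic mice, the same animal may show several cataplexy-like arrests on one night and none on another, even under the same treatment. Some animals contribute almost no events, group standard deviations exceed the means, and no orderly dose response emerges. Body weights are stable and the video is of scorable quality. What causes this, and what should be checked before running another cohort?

The likeliest cause is that spontaneous cataplexy is being sampled too briefly and without a reliable trigger. Episodes cluster around rewarding activity, and mice differ greatly in severity, so low counts can easily bury a dose response.

Start by plotting each animal's vehicle nights. Consistently low counts suggest a mild phenotype, so confirm genotype and, in ablation models, time since neuron loss began. Animals rising and falling together point to room disturbance, cage changes or different handlers. Counts that track the previous treatment suggest inadequate washout. If you dose through a pontine cannula, the implant and infusion may themselves nearly abolish arrests, so compare vehicle nights with preoperative counts.

Next, have two blinded scorers rescore a subset. The consensus criteria require at least 10 seconds of abrupt atonia and immobility with theta-dominated EEG, following at least 40 seconds of wakefulness. Video alone can confuse cataplexy with sleep attacks.

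Before another cohort, habituate a few mice to wheels for a week or more, offer chocolate at lights off, and record three full vehicle nights. If counts become usable, screen the cohort the same way against a preset minimum, such as four episodes within the drug's active window.

Then use a counterbalanced crossover with fixed dosing times and at least three days of washout. Analyze counts with a negative binomial mixed model, also reporting episodes per hour awake to account for sedation. If variability remains high, test fewer doses and repeat each twice.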